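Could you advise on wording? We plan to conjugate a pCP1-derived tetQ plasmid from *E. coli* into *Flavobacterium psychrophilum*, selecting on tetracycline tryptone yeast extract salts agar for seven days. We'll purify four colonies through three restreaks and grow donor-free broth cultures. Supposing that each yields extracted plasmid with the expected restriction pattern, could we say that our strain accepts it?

Yes. Your plan resembles one in which growth under selection is taken as proof of acquisition, and that misleads whenever unmodified cells can grow too. With this organism and medium, tetracycline can allow hundreds of false positives by days 6–7, even from a plasmid-free donor. The reason is unknown. Anyone needing a meaningful count should prefer a gentamicin marker, which gives transconjugants in 3–4 days against a blank control.

But that error needs a claim resting on growth alone, and yours would rest on recovered plasmid. A background colony has none to yield, and your cultures contain no donors to supply it. Proceed as planned, and report four confirmed transconjugants.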